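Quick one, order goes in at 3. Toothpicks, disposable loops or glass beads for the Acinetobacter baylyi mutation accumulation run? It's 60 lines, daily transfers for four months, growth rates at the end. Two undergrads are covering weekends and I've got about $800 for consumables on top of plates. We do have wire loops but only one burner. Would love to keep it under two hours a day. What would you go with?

Order toothpicks, the plain, flat wooden kind, and autoclave them. Sixty lines for 120 days is 7,200 transfers, or about 29,000 toothpicks at one to lift the colony and three per streak. Get 35,000, which should leave most of your $800. That many disposable loops would probably use up the budget, beads need a whole plate per line and usually a dilution, and one burner makes wire loops slow.

For the 3 o'clock order, I'd add:

1. Get about 500 disposable loops, as a backup for weekends when the sterile toothpicks run out.

2. Buy glycerol and about 300 cryovials with boxes, enough to freeze the ancestor and every line monthly.

3. Include about 20 clear 96-well plates with lids, so you can measure final growth rates on several days alongside the ancestor.

4. Add PBS and 7,500 bulk autoclavable microtubes, roughly $200, for resuspending colonies.

Autoclave the toothpicks broad end down in small foil-covered beakers, and open a fresh one daily. Scoop up the entire colony, rim included, vortex it in 1 mL of sterile PBS and streak from that. Repeatedly touching one region can bias your final growth rates, probably because the edge favors fast growth and the center favors stress survival. Streak two lines per plate, using a new toothpick for each of the three passes and holding it at a shallow angle to avoid gouging. At about 90 seconds per line plus labeling, expect right around two hours a day with prefilled tubes once everyone has practiced.

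Use LB at 30°C, and check beforehand that the suspension gives well-separated, easily picked colonies in 24 hours. Always take the isolated colony nearest a mark made before growth, however small it is, so that nobody selects for fitness. Keep the previous day's plates until the new ones have grown. If this is ADP1 or another competent strain, leave a generous gap between the halves, since lines can take up each other's DNA as well as mix. Count cells in a few colonies at the start, middle and end to estimate generations.

Have both undergrads do a couple of full practice rounds, and label their plates and fill their tubes on Friday. If either keeps tearing the agar, pouring it at 2% makes the surface more forgiving.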